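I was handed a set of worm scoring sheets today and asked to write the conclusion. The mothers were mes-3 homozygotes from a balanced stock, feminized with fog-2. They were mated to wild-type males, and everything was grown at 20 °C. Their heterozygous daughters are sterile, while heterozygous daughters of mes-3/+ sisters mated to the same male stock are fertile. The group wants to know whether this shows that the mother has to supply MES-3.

Normally I would treat fog-2 as a mere convenience, a habit that can mislead when testing sperm that lack H3K27me3. Sterility from those sperm reportedly depends on mes-3/+; fem-2(ts) mothers, with feminization at 24 °C and broods at 15 °C as the known working conditions. But these fathers are wild type, so their sperm carry the mark. I am looking at ordinary maternal-effect sterility, which needs no such sensitization. I will compare sterile fractions between the two kinds of mother and conclude that maternal MES-3 is required.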